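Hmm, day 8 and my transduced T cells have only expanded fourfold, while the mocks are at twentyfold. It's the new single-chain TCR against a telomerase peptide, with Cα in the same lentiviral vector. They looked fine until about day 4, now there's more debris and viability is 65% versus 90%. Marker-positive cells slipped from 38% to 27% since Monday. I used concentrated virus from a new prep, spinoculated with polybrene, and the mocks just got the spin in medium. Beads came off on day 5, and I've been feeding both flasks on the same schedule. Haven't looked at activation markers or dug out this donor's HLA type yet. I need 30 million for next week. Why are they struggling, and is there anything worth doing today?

My best bet is fratricide, since activated T cells express telomerase and you're preferentially losing transduced cells. Tonic receptor signalling comes next, then virus or polybrene toxicity, which usually hits earlier.

Today, check the donor's HLA and stain both flasks for CD137, CD69 and the marker. If the restricting allele is present, coculture overnight with dye-labelled mocks, whose selective killing supports fratricide. Activation without that allele suggests tonic signalling, while no activation favours toxicity.

Spin out debris at 200 g and reseed at one million viable cells per mL with fresh IL-2, feeding by count. Don't restimulate.

I wouldn't count on this flask for 30 million. Start a backup today from a donor lacking the allele, using less virus, RetroNectin instead of polybrene, and an irrelevant-TCR control.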